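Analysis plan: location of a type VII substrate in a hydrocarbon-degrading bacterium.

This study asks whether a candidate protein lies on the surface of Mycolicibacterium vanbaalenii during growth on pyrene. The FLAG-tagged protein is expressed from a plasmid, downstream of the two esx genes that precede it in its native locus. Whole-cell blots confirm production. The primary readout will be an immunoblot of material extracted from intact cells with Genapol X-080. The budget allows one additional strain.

The additional strain should carry the same plasmid with both esx genes deleted, to serve as the export-negative control. A secretion motif point mutation is the more familiar choice, but it can stop release into the medium without reducing detergent extractability. Using its extract as background could erase a real signal. Removing the pair can empty both fractions while the protein is still made.

1. We will verify by sequencing that the deletion preserves the promoter and the substrate's ribosome-binding site, coding region, motif and tag.
2. We will grow both strains in parallel and blot whole cells, culture supernatant, detergent extract and extracted pellet from each.
3. We will confirm that the deletion strain makes enough substrate for a blank extract to be informative. Accumulation above the parental level is not required, because blocked substrates often do not build up.
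4. We will probe a cytoplasmic marker to detect lysis, and an endogenous surface protein to confirm that extraction and general export remain normal.
5. We will accept the control only if the substrate is present in cells and absent from both extract and supernatant. A blank supernatant alone will not qualify it.
6. If extractable signal remains, we will consider compensation by chromosomal esx copies, pair-independent export and nonspecific extraction. Localization will be reported as unresolved until a mutant of the responsible secretion system can be tested.
7. We will immunostain intact bacteria and report that result separately, since extractability and antibody accessibility can disagree.

Splitting lysates into soluble and insoluble fractions will not replace these steps, because that distribution can stay the same when export is blocked.

Support for this design is narrow and qualitative, and the mechanism is unknown. Motif mutations do block surface localization of some substrates. Step 5 will establish whether the deletion works for ours.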